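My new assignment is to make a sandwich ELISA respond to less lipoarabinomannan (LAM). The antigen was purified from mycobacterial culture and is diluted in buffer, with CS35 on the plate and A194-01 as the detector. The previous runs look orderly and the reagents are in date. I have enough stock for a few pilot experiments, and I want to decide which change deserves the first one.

Most people would begin with more detector antibody. I doubt that would recover termini carrying succinate inside the epitope, and native LAM has many. Stripping the esters with mild base should bring saturation down to around a tenth of the present concentration.

I hesitate over losing the anchor's fatty acids, but they matter for sticking to plastic, and here CS35 does the holding. That also means I must evaluate the product in the sandwich, since direct coating would mislead me.

I will bring one aliquot to 0.25 N NaOH at 37 °C and sample at 30, 60 and 120 minutes, because the timing is not established. Each sample gets equimolar acid and desalting. My control gets premixed acid and base with the same handling. After matching recovered carbohydrate, I will run full twofold curves and take native EC50 over treated EC50 as the gain. Detection limits I will calculate separately.

I cannot claim unmasking is proven, since dispersing aggregates could contribute. Urine or serum would need a fresh comparison.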